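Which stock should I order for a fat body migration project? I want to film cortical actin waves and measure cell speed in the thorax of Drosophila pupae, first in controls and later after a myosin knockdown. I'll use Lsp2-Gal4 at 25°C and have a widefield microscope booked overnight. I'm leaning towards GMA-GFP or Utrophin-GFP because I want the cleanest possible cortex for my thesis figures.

**Accepted answer:** Order UAS-LifeAct-GFP. Both of your favourites can change the speed of these cells while giving lovely images, so your control baseline could be biased before you knock anything down. LifeAct-GFP can label them under your conditions without a detectable speed effect, although a small one isn't ruled out. It shows the waves, but plan to score them by eye because there is also signal away from the cortex.

Add NLS-mCherry for the speed measurement. Starting 16 hours after puparium formation, take a frame every 5 minutes for 3 hours. Track the nuclei automatically, fix or remove bad tracks, retain those lasting 1.5–3 hours, and average within each pupa. Stay in the thorax for every group.

The recommendation comes from a single line of each reporter. If the stock you receive hasn't been checked in fat body, film siblings lacking LifeAct-GFP as well. Add pupae if the confidence interval for the difference is inconclusive, and begin the knockdown once it excludes a bias big enough to affect your conclusions.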